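Why would a brain slice show fewer neurons when you stain it warm? Golgi-Cox staining soaks tissue in metal salts for weeks, and thawed, unfixed brain digests itself, probably before the stain gets in. Ice water preserves far more. In general, a specimen's own enzymes keep working while your method takes its time.

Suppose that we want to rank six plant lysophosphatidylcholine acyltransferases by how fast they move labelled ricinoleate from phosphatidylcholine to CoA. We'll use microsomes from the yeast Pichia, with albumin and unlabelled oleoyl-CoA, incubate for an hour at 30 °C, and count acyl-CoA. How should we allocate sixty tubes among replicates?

Again we leave our target among working enzymes, so expect some to disappear. Read acyl-CoA for neurons, and host thioesterases for self-digestion. Ten replicates apiece might only rank the leftovers precisely. Ice would slow our transfer too, so we need another remedy.

Baker's yeast microsomes split ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin rescues only oleoyl-CoA. Trap or no trap, nearly all released ricinoleate becomes free acid. Pichia may differ, so first incubate each ester with its empty-vector microsomes and your usual albumin.

Then give each enzyme four ordinary tubes and four with the CoA scavenger DTNB in excess over thiols, leaving twelve for empty-vector controls and stability tests. DTNB should remove CoA-dependent release and expose any phospholipase contribution. Analyse both extraction phases, protein included, and rank by acyl-CoA plus free acid, minus background.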